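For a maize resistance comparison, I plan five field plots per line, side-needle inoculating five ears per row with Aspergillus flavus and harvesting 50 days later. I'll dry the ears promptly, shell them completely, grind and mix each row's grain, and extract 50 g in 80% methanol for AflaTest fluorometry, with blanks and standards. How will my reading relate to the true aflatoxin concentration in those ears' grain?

Your reading should be a good estimate of the average total aflatoxin concentration in that row's grain, within ordinary subsampling error and usually slightly low because recovery is incomplete.

Prompt drying stops further toxin production, while complete shelling, grinding and mixing spread the few heavily contaminated kernels through the lot, making 50 g reasonably representative. The antibody column isolates the aflatoxins, and your blanks and standards set the baseline and scale. Natural tip infection or inoculum pooling at the base could add toxin away from the needle site, but that toxin is really in the grain and belongs in the concentration you are measuring. The five plots per line will show how much that concentration varies in the field.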